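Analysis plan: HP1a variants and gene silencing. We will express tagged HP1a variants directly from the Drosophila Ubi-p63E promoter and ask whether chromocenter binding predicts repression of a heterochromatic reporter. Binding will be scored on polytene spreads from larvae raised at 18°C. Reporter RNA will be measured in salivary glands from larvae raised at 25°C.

Constitutive expression will not be taken to guarantee equal dosage. Co-expressed from Ubi-p63E at 86Fb, MSL1 and MSL2 reach greater abundance in adult females at 18°C than at 25°C. For larval HP1a, the question is open.

Before correlating outcomes, we will immunoblot HP1a and its partners in sex- and stage-matched sibling glands from both temperatures, using one gel, twofold dilutions and total-protein staining. Similar levels will permit the joint analysis. A difference confirmed by independent rearing will suspend it, and our first remedy will be to collect both measurements at 18°C.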